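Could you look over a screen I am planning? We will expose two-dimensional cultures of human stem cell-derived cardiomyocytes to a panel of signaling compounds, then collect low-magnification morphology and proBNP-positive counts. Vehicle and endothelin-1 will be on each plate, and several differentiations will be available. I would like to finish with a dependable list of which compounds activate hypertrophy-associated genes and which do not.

Build that list from qPCR of NPPA and NPPB. Your images can register endothelin-1 perfectly well and still overlook compounds that lift one of those transcripts around two- to fivefold.

Use 12-well plates with about 500,000 cells in each well, and harvest after 24 hours of treatment. Run vehicle, 100 nM endothelin-1 and, for a moderate response, 10 nM bryostatin-1. Normalize both genes to ACTB and 18S, and estimate changes from vehicle across your differentiations. To begin with, reserve "inactive" for compounds with both upper confidence limits below 1.5-fold.

Is this certain to give you a correct list? No. qPCR does detect moderate actives that imaging loses, but that is known for protein kinase C modulators in one human line, and the 1.5-fold rule has not been validated. You can check the moderate control in your own cells by reading sister wells both ways over about four differentiations.

If qPCR misses either positive control, sort out the cells and reagents. Once it detects both, classify the panel by its transcripts.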